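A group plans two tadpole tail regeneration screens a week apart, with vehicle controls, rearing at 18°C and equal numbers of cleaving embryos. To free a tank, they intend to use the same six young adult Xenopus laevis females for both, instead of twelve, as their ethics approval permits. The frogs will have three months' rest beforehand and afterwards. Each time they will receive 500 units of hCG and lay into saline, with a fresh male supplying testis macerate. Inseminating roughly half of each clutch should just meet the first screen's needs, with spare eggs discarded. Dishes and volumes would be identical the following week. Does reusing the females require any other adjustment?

The eggs for both screens must come from oocytes that are already fully grown, or nearly so, when the first injection is given. Oocyte growth takes months, so the preceding rest stocks the ovary but the intervening week does little to refill it. One dose of hCG does not usually release every large oocyte, and a second laying is therefore a reasonable expectation. It may well be smaller, though, particularly in young females with modest reserves. The rest afterwards helps the frogs recover but adds nothing to that clutch.

Once laid, the eggs wait in saline, where they lose fertilisability with time, but that handling is the same in both weeks. A fresh male each time rules out deterioration of stored testis. Some second-round eggs could be retained, overripe ones, but these will mostly fail to cleave and be removed before they count. Subtler differences in tadpole quality remain possible, and each screen's own vehicle controls provide the appropriate baseline for them. Equal embryo numbers and rearing at 18°C keep crowding and developmental rate comparable.

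The largest loss along the way is the half of each clutch that goes into the waste. In the first week this is harmless, because the other half supplies just enough embryos. In the second, the same fraction of a smaller clutch, or the same number of eggs with poorer fertilisation, would fall short. Identical dishes and volumes leave no room to compensate, and the shortfall would become clear only at cleavage, when the spare eggs had been discarded. Those spares cannot be banked from the first week either, since unfertilised eggs do not keep. Using them in the second week, however, would absorb a fall of up to about half in usable yield.

Reusing the six females is reasonable with one adjustment. For the second screen, inseminate the whole of each clutch, preparing enough extra dishes and macerate to keep egg density and sperm concentration unchanged, and discard the surplus only after the required number of normally cleaving embryos has been counted out.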